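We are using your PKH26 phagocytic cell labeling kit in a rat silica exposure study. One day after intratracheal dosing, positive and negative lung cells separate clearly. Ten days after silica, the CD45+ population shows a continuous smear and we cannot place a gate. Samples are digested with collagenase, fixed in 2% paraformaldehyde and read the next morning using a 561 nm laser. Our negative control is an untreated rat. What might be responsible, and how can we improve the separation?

The likeliest cause is dye redistribution. Silica kills labeled macrophages, recruited phagocytes eat the debris and become dimly positive, and surviving cells dilute their label by dividing. Silica also raises autofluorescence, which an untreated rat won't reveal, and overnight fixation adds to it.

For the next run:

1. Include day 10 silica rats given diluent without dye. If they show the same smear, background is responsible. Dye-only rats at day 10 will show normal label loss.
2. Gate macrophages before examining PKH26. Select live CD45+ singlets, exclude RP-1+ neutrophils, and use CD172a with CD68, avoiding PE conjugates.
3. Plot PKH26 (around 585/15) against an empty 488 nm excited green channel. Autofluorescent cells follow a diagonal, with labeled cells displaced toward PKH26.
4. Split one digest and compare fresh with fixed. If fresh is better, fix for only 15 to 20 minutes, wash, and store cold in the dark. Check CD68 staining separately, because permeabilization can extract the dye.
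5. Run lavage cells alongside, since they avoid dye uptake during digestion.

If the smear persists above the matched background, report median intensity and the fraction above that control's 99th percentile. Dim cells cannot reliably be called resident or recruited, so establishing origin would need an independent marker, such as GFP donor marrow in thorax-shielded chimeras.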